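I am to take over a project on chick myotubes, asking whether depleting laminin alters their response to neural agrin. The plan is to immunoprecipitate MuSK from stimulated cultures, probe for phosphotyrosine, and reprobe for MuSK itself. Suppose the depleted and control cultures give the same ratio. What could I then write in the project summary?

I could write only that overall phosphorylation is similar. Agrin reaches surface MuSK, whereas my denominator includes the internal pool. In cultured myotubes lacking collagen Q, total MuSK and agrin-induced phospho/total both look normal, yet surface MuSK is down about 40% and phosphorylation calculated per surface receptor is well above control. Whether laminin depletion does likewise isn't established, so I need my own surface measurement.

Why would the ratio hold steady without collagen Q? Probably fewer receptors are each activated more strongly, and the two changes almost cancel. But another difference between the lines might set phosphorylation, such as the roughly doubled surface supply of the coreceptor LRP4. My plan doesn't hang on the answer, since the ratio misses the surface change either way.

I'll leave sister dishes unstimulated, because activation can pull receptor inside, and treat them with a membrane-impermeable biotinylation reagent. After lysis and streptavidin capture, I'll blot MuSK and LRP4, normalizing to transferrin receptor. Provided input MuSK is unchanged, I'll divide control-relative phospho/total by control-relative surface MuSK. My summary will give both measurements and their quotient.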